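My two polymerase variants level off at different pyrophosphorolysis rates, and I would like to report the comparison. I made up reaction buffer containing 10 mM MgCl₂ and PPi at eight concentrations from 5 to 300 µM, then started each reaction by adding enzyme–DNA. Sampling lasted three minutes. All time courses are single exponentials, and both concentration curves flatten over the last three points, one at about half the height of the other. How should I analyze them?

Blaming these plateaus on magnesium pyrophosphate precipitation would throw away a real difference between your variants. That concern belongs to titrations that must pass roughly 5 mM PPi. In those, you withhold Mg²⁺ until the start and finish within the 30 seconds or so before solid appears.

Your highest concentration is 300 µM, more than tenfold lower. Even if every PPi bound two magnesium ions, it would take up only 0.6 mM of your 10 mM. The premixed buffer and three-minute sampling are fine, and the standard analysis applies.

Obtain an observed rate from each exponential. For each variant, fit those rates by nonlinear regression to k = kmax[PPi]/(Kd,app + [PPi]), and inspect the residuals. Report kmax, Kd,app and their ratio, with uncertainties from independent repeats.

If the difference exceeds that uncertainty, you can say that one variant has about half the maximal reverse rate of the other. Keep the word "apparent" on the dissociation constant, because it also reflects how often the complex sits in the pretranslocated position.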